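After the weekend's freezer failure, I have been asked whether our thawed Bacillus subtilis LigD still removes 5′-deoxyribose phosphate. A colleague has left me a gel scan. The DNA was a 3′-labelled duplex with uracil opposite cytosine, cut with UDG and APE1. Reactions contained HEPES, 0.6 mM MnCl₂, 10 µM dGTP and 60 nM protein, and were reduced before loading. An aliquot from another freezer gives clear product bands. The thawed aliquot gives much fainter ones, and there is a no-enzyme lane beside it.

Dismissing the weak lane as an artefact of the assay would put a doubtful stock back into use. This enzyme can look inactive for an innocent reason: on UDG/APE1-cut DNA, it needs the one-nucleotide gap filled before it releases dRP, so a mixture lacking metal or the templated nucleotide hides its activity. These tubes, however, held manganese and dGTP, which pairs with the cytosine in the gap. Filling was provided for, and the properly stored aliquot shows that the mixture works. I have no reason to redesign the substrate.

I will read the scan in the ordinary way. For each lane, I will add the 5′-phosphate, adenylated and ligated bands, then divide by that sum plus the remaining dRP band. The no-enzyme lane supplies my correction for spontaneous loss and for uncut DNA running with the sealed product. If the corrected fraction confirms what I see by eye, I will report that the thawed stock has lost activity in this assay and recommend using the other one.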